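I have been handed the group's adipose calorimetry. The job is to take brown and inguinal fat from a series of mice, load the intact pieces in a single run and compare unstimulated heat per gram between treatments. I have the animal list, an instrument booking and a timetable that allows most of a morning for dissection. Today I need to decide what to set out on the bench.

My earliest pieces will wait hours. I would instinctively ice them, but that can cost brown fat half its basal heat, even with BIOPS and rewarming. An agonist wouldn't warn me, because stimulated output persists.

I don't need cooling anyway, since both depots hold up in nutrient-containing DMEM at 37 °C. I'll prewarm it, immerse each piece immediately and load within six hours.

The supporting evidence is slim, so I'll also run last-minute tissue and divide held by fresh basal heat per gram, checking each depot's confidence interval.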